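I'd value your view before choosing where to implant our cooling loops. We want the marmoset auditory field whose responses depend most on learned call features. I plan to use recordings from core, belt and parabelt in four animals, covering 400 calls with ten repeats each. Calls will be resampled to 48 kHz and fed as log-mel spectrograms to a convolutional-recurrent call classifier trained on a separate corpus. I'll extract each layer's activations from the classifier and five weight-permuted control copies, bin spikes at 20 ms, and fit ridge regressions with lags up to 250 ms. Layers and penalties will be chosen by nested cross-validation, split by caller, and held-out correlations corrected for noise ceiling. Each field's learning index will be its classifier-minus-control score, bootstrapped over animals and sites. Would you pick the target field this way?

Since the implant site rests on a difference score, both sides of the subtraction need to be trustworthy. The classifier side looks sound. Sampling at 48 kHz retains the fundamentals and lower harmonics of marmoset calls, splitting by caller limits leakage, and nested selection protects the held-out scores. Ten repeats should support the noise correction, which addresses differences in reliability between fields.

The control side is less secure. Permuting weights preserves their distribution, but in a recurrent network their arrangement also determines stability and how long information persists. A shuffled copy may forget almost immediately, saturate or behave erratically. It then loses ordinary temporal integration along with learned call features, and your index counts both losses as learning. Five copies average out the luck of the shuffle while sharing this bias.

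A handicap that affected all fields equally would leave the ranking intact, but this one probably would not. Core responses follow recent acoustics, which random convolutional features with lags can capture reasonably well. Belt and parabelt are likely to integrate for longer, and anything beyond your 250 ms of lags must come from the network's own memory. Phees and twitter sequences last well beyond that window. Parabelt could therefore win simply because only the trained network retains enough acoustic history. Layer selection lets the controls fall back on convolutional features without restoring that history, and bootstrapping would only show that the bias is consistent.

I would make one change before choosing the field, which is to recompute the index against untrained controls with comparable dynamics. Rescale their weights and adjust any gates or normalization until activation ranges and memory roughly match the classifier's, measuring memory by how long a brief input change affects each layer. Implant where the advantage remains largest, provided it clearly survives. I am fairly confident that the present index risks confusing integration time with learning, though only this reanalysis will show whether your target changes.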